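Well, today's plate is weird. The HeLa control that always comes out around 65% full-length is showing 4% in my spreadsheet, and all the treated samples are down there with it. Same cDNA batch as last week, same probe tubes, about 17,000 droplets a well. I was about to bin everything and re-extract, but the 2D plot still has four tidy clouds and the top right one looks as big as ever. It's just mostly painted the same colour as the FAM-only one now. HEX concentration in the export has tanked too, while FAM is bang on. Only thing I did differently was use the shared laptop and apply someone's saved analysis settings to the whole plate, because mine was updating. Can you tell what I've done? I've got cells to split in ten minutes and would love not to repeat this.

Those saved settings almost certainly put the HEX threshold too high, so your double positives are being counted as FAM-only. That explains the colour, the low HEX and the normal FAM. Don't bin anything: the raw data are fine and can wait until you've split your cells.

1. Save a copy of the run, select all wells for this assay and open the 2D plot.
2. Drag the HEX threshold into the gap between the left and right clouds, or redraw the clusters, so all four have their own colour.
3. Check the HeLa control, the blank and a few treated wells, then export again and replace the spreadsheet values.

HeLa should return to about 65%, and the treated values will then be usable too.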